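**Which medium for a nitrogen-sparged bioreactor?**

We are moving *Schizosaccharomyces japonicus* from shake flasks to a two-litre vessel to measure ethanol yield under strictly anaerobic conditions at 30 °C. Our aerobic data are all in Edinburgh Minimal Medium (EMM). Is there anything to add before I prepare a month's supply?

It needs no added sterols, but pilot EMM before making that much. Anaerobic growth in it can approach aerobic rates at 37 °C, yet laboratories report conflicting outcomes, and temperature is not an established explanation.

Grow an anaerobic EMM preculture to the end of exponential phase, then inoculate your vessel and measure growth at 30 °C. Without that passage, lipids made in air can give misleading early growth. If the pilot fails while aerobic EMM and anaerobic yeast extract with supplements (YES) work, use YES or buffered, supplemented yeast nitrogen base, both tested alternatives.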